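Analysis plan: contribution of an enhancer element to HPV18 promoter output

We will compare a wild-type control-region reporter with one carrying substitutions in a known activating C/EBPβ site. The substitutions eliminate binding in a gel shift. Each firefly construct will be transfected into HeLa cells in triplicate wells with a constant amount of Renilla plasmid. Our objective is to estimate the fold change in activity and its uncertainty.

A binding-site mutation can appear silent when the host cannot activate through that site. This is a concern for C/EBPβ in C33A, perhaps because the chromatin remodellers BRM and BRG1 are scarce there. Our host is HeLa, which supports this activation, so the standard paired comparison is appropriate and no change of line is required.

Firefly readings will be divided by Renilla readings and averaged across technical wells. Each independent transfection will contribute one log2(mutant/wild type) value. We will test the mean against zero with a two-sided t test, then back-transform the mean and its 95% confidence interval.

We anticipate that the mutant will retain around a quarter of normal activity. Since that expectation has a narrow basis and findings vary between groups, we will check it in initial runs, which will also supply the standard deviation, s, of the log2 ratios. For approximately 80% power at the 5% level, the main series will comprise 8(s/d)² + 2 transfections, rounded up, with d conservatively set to one log2 unit.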